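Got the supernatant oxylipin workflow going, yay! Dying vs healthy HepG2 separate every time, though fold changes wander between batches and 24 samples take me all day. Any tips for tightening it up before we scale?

Nice! I'd first standardize the cultures and add a pooled QC, then move extraction to a 96-well format.

- Reserve one serum lot, and fix seeding density, medium volume and time since feeding. Run cell-free medium in every batch, because serum supplies oxylipins and healthy HepG2 can clear them, which shifts your denominator. Only call an oxylipin released if it exceeds both healthy cultures and that blank, since dying cells may simply have stopped consuming it.
- Harvest at a fixed time and measure LDH in the same wells, so you can compare the extent of death.
- Spin out cells cold, then add the supernatant to cold methanol containing BHT and deuterated standards. Store at minus 80 °C and thaw once, so harvest and extraction can happen on different days.
- Use a polymeric reversed-phase SPE plate and a multichannel pipette, diluting to about 10 to 15% methanol before loading. Low-elution-volume plates can eliminate drying. If your analytes are abundant, protein precipitation alone may suffice.
- Freeze single-use aliquots of pooled supernatant, extract three per plate, and inject a QC every 8 to 10 randomized samples. Aim for CVs below 15 to 20%.

Before scaling, plot your existing batches in absolute concentrations to see whether the controls or the dying wells are wandering. Then run a small pilot on three days. If the QC holds steady while fold changes move, work on the cultures, and if it moves too, work on extraction and calibration.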